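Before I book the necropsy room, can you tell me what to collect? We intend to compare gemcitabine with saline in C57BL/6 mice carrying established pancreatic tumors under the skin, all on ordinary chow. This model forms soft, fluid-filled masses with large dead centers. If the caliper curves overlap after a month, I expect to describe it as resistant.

Collect the tumors before deciding. Calipers miss the loss of non-necrotic cancer cells seen in sections when established FaDu carcinomas in fish-oil-fed nude mice receive the ACOX1 inhibitor 10,12-tricosadiynoic acid. Whether your wet tumors can similarly conceal a response is unsettled.

Weigh each before and after opening and draining it, then fix it. On one coded, whole hematoxylin and eosin section, score cancer cell density and viable cancer area over total tissue area, counting necrosis but omitting tears. If drainage and both scores match between arms, rely on size. If they differ, report viable cancer content too.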